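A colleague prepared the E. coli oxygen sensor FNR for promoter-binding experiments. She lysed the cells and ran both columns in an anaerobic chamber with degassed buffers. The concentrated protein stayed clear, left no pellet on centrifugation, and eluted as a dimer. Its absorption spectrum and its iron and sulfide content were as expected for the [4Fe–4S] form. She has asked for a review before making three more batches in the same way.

A hasty review might demand a parallel preparation in air, which would only damage this protein. That comparison is useful when a carrier is untested or is lost during anaerobic handling. His-tagged mouse ISCA1, for example, can precipitate in a chamber yet retain a nearly full, transferable [2Fe–2S] cluster on the bench, although ISCA2 does well without oxygen.

In such cases, one divides a pellet between the two atmospheres and reads the spectra before the yields, because air can leave a protein loaded with an altered or relocated cluster. Agreement permits choosing the better recovery of soluble holoprotein. Disagreement points to anaerobic purification. If only the bench sample survives, its cluster type needs separate confirmation.

Here, the concentrated anaerobic protein left no pellet and carried the expected cluster, so there is no loss to remedy. FNR's cluster is also known to break down in oxygen. She should repeat her procedure and keep the binding assays anaerobic. Experience with iron–sulfur preparations is mixed across laboratories, so she should continue to spin and scan each batch.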